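In at least one Mycobacterium tuberculosis ESX-5 knockdown strain expressing the porin MspA, the ordinary 7H9 level of zinc inhibits growth relative to empty-vector controls, even with no copper or iron added. Copper alone also inhibits it, whereas iron does not. This strain lacks its native eccD5 and carries a copy repressed by anhydrotetracycline. In standard 7H9 base with glycerol as the sole carbon source and no albumin, it has an extended lag even without repression, while wild type carrying the same porin grows normally. The unrepressed knockdown with neither porin nor empty vector also has a modest delay, although its empty-vector version does not.

Testing porin rescue in this standard medium therefore mixes rescue with metal toxicity and makes the rescue look partial. A healthy wild-type porin control will not warn you. Omitting only copper, the familiar hazard with MspA, probably leaves the problem in place, because the zinc remains.

One possibility is that ESX-5 activity is too low to detoxify these metals even before repression, but this is unproven. The porin combined with abnormal eccD5 expression, or another feature of the engineered strain, could instead stress the envelope. The advice is the same either way.

By default, test rescue in self-made 7H9 base with 0.5% glycerol and 0.01% tyloxapol, omitting the 1 mg/L ZnSO4·7H2O, 1 mg/L CuSO4·5H2O and 40 mg/L ferric ammonium citrate. This recipe also has no sodium citrate or albumin-dextrose supplement. In this medium, the porin strain grows about as well as wild type with or without 100 ng/mL anhydrotetracycline, while repression still inhibits the empty-vector knockdown. Wild type itself grows more slowly and to a lower density, so full rescue is judged against a lower benchmark. If growth is too poor, first try restoring 40 mg/L ferric ammonium citrate, which is tolerated, although its benefit is unproven.

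With other ESX-5 knockdowns, carbon sources, supplements or mycobacterial species, allow for the same sensitivity until you have checked. Grow the unrepressed porin strain and its empty-vector counterpart in both media, with matched antibiotics. If the porin strain does not lag behind its counterpart in standard 7H9, keep that medium and revisit metals if rescue under repression is partial. If it lags behind only in standard 7H9, test rescue with neither zinc nor copper added.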